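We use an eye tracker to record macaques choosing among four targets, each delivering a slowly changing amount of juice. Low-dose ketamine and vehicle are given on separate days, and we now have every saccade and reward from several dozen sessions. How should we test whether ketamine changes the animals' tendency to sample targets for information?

Recently chosen targets are also the best-known ones. Repetition extending beyond one trial therefore resembles avoiding the unknown, and a drug that reduces it can disguise lost information seeking, even with a previous-saccade term.

Give every target a history variable, reset daily and updated after each saccade: H ← H + α(1[chosen] − H). Apply a softmax to β(μ + φU + ρH), where μ is Kalman-estimated juice. Let U count distinct targets selected since this one, checking it against Kalman uncertainty. Allow hierarchical ketamine effects on β, φ, ρ and α. Before interpreting φ, confirm that simulated changes confined to ρ or α leave it unmoved.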